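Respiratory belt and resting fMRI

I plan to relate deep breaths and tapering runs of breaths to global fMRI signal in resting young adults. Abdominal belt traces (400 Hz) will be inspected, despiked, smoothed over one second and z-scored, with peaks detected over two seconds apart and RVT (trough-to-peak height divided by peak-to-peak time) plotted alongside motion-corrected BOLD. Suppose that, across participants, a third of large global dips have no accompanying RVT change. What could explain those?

Let's first ask whether a flat RVT means that breathing stayed the same. We draw an ordinary breath, one unit high and four seconds long, giving 0.25. Beside it we draw a sigh, three units high, with a slow exhalation and pause that put the next peak twelve seconds later. That also gives 0.25. Depth and duration often rise together, so the ratio can hide the very events we want. Yet the sudden large breath still perturbs carbon dioxide, and proportionally less of it is wasted on dead space, so a delayed BOLD dip can follow.

Next we consider what reaches that calculation. In a tapering run, the smallest breaths may escape peak detection, and interpolation can bridge a pause. Despiking may clip a real sigh, and an abdominal belt can underestimate a breath taken mostly with the chest. One-second smoothing and two-second peak spacing should preserve ordinary resting breaths, so the losses will be concentrated in unusual ones. Since unusual breaths are major causes of large dips, these failures could plausibly account for much of our missing third.

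We should also allow for changes in arousal, with their neural and vascular effects, and for motion effects that survive realignment. Motion tends to give abrupt changes coinciding with displacement, whereas respiratory dips spread through grey matter and last tens of seconds. Drowsiness could explain some events, although it often changes breathing as well.

Our likeliest explanation is therefore that many of these dips are respiratory events that RVT missed. We should inspect the raw belt trace for about 30–40 seconds before each dip, mixed with control windows, and mark sighs, tapers and pauses directly. We can add a belt envelope or windowed standard deviation, neither of which divides by breath duration. Only dips with unremarkable raw traces and head records should count as unexplained, and a chest belt or end-tidal carbon dioxide would be needed before confidently calling them nonrespiratory.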